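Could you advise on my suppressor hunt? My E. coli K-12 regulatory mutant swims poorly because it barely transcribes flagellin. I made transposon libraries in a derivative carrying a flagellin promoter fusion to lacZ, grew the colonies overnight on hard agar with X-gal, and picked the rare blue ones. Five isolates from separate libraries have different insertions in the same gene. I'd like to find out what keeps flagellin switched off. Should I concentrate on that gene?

Yes. Recurrence can mislead when the assay also rewards improvement in normal cells, as days of spreading through soft agar do. That calls for sequencing wild type taken through the same selection. You picked overnight colonies by color on hard agar, so faster swimming earned them nothing, and five independent hits make this gene your best candidate. Transduce an insertion into the original mutant, measure flagellin itself, and score swimming early. Then complement with the intact gene to check that the insertion is not acting through its downstream neighbors.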